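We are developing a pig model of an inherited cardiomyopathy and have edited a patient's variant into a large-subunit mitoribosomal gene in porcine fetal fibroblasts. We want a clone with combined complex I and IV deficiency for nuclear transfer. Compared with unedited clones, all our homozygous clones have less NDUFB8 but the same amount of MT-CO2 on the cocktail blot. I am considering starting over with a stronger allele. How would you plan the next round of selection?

Fibroblasts with a mitoribosomal defect can contain a normal amount of MT-CO2 and still be deficient in complex IV. This can happen even with a lethal genotype, so you may already have the clones you want. The first two steps below matter most.

1. Measure respiratory chain enzyme activities in the existing clones. Establish a reference range from several unedited pig clones grown under the same conditions.

2. Probe for nuclear-encoded COX4, which can drop while MT-CO2 holds. Confirm that the antibody recognizes the pig protein. At roughly 17 kDa, COX4 crowds NDUFB8, so use another membrane or a different host species and fluorescence channel. Do not use it to correct for loading.

3. If affordable, add whole-cell proteomics. Plot log2(edited/mean of unedited) for each subunit, grouped by complex and by large or small ribosomal subunit. Look for entire groups moving down. Complex II should hold, mild complex III loss may emerge, and both ribosomal subunits may decline.

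4. Score each clone. Complex IV is deficient if activity is below range. Its abundance is reduced if either marker or the subunit group is reproducibly below the control range. It is unaffected only if activity and several subunits are normal. At present, every clone is undetermined.

5. Transduce edited and unedited cells with wild-type cDNA or a control vector, and calculate edited/unedited ratios separately for each vector. Deficits due to your edit should improve only with the cDNA. Include uncoupled respiration, since maximal respiration and spare capacity may recover more clearly than basal respiration.

Should you want to claim impaired translation, you will also need pulse labeling.

This advice rests on very limited human evidence, and MT-CO2 does fall in some mitoribosomal disorders. Your activity assays will show which marker to trust in pigs. Bear in mind, too, that the heart may be more affected than the donor fibroblasts.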